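Does a gene that stays quiet reveal anything about its regulation? In young liver flukes given prolonged, high-dose hydroxyurea, stem-cell division remains low days after washout, possibly because the cells have died. A stem-cell transcript could therefore stay low and be misclassified. In general, an expression test is interpretable only while the expressing cells remain capable of responding.

**Worked case**

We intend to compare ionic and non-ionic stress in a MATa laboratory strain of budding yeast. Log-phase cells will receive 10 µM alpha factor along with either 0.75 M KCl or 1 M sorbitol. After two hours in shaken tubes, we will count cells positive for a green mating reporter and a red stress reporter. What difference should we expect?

This comparison assumes that two demanding regimens leave their subjects equally fit. If one does more damage, it will seem the more specific inhibitor. Each pheromone mixture stands where hydroxyurea stood, and the green reporter replaces the fluke transcript. Yeast add a complication, because dead cells can emit red fluorescence and so appear to be responding to stress alone.

Which mixture is harsher has to be learned by observation, and the mechanism remains unknown. Although KCl delivers the stronger osmotic shock, expect about 6% dead in it and about a third in sorbitol. The sorbitol tube may thus show more silent or red-only cells, falsely suggesting that non-ionic stress blocks mating more effectively. Survivors should signal broadly alike.

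Make KCl the main condition, and retain sorbitol only as a control. Count several hundred cells per tube with 0.01% methylene blue, alongside untreated and single-stimulus samples. Check reporter-free cells for red signal, then compare only survivors, identified independently of the reporters, and give both death rates.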